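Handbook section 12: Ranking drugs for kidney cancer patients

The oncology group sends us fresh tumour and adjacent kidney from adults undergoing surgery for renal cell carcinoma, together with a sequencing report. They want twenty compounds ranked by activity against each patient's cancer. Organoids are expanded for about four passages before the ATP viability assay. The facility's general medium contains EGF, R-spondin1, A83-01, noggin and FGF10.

1. Keep EGF at 50 ng/mL, but exclude R-spondin1 and A83-01 from the day of plating. These cancers usually require EGF, whereas the other two mainly assist normal epithelium. After four passages in general medium, your ranking could describe healthy kidney. Noggin and FGF10 are also unnecessary.
2. Do not choose supplements from the sequencing report. Even tumours lacking VHL, which make their own EGFR ligands, usually need EGF supplied.
3. Seed tumour and adjacent kidney at equal density in general medium and in each single-factor dropout. After two weeks, express counts relative to each sample's general-medium count. An omission is selective when it spares tumour and reduces normal growth.
4. Maintain the combined omissions for several passages and inspect morphology, because single dropouts can conceal redundancy and counts miss structural changes.
5. Match histology, mutations and copy number to the original tumour before dosing. ATP readings cannot identify the cells, and the medium's protection in mixed cultures is unmeasured. Hold back any line whose mutant allele fraction is falling.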